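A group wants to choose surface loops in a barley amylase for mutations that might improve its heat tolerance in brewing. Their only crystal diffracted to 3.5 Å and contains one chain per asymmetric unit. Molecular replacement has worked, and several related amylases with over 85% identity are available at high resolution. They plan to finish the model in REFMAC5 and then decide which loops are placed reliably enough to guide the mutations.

Question 1. The usual approach adds riding hydrogens, since they improve sterics without adding parameters. What is the flaw?

Answer. In REFMAC5 at resolutions worse than 3 Å, they usually raise R free by about half a percentage point, for unknown reasons. Set MAKE HYDROGEN NO. Other versions may behave differently, which paired runs will reveal.

Question 2. How should the amylase be refined?

Answer. Keep automatic X-ray weighting, because a small fixed weight usually does worse. Generate ProSMART restraints from the related amylases, and run 40 cycles without jelly-body restraints, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Refine that output for 20 cycles, replacing the external restraints with jelly-body restraints at sigma 0.01.

Question 3. Why should the choice of loops wait for the second run?

Answer. The first run pulls the model towards its relatives, so a loop may simply reflect their conformation. The second lets it relax into the barley data. Afterwards, check the Ramachandran statistics and difference maps, and rebuild doubtful loops before choosing mutations.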